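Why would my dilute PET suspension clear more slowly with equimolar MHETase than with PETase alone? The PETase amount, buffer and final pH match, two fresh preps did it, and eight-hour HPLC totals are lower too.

My best bet is that MHETase blocks PETase, by competing for the limited PET surface or possibly binding PETase itself. Interference can start immediately, while removing inhibitory MHET helps only once it would have accumulated, perhaps after two days in dilute suspensions. Evidence for this is mixed, so check your pair. The lower HPLC totals suggest real inhibition, provided you summed TPA, MHET and BHET in moles using separate standards.

Next is something carried in with the MHETase, such as detergent, salt or residual nickel, which two preps made the same way would share. Exchanging both enzymes into the same buffer fixes that. Less likely, MHETase is precipitating and taking PETase with it, especially at 40 °C or above. That calls for a cooler reaction or separate steps.

To distinguish these in one run, compare PETase alone with PETase plus MHETase, desalted MHETase, the prep's spin concentrator filtrate, or an equal mass of BSA. Inhibition by the filtrate that disappears on desalting means carryover. Inhibition by both desalted MHETase and BSA suggests surface competition, which should ease with five times more PET. Also incubate both enzymes without PET, spin, and check for a pellet and lost PETase activity.

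For interference, cut MHETase, though even low doses can slow early clearing. Fix PETase, try MHETase at 0, 0.1, 0.3 and 1 times its molarity, and compare totals at 8, 24 and 48 hours. Choose the dose at your intended harvest time. If inhibition persists, let PETase clear the suspension first, then add MHETase for an hour or two at 30 °C.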